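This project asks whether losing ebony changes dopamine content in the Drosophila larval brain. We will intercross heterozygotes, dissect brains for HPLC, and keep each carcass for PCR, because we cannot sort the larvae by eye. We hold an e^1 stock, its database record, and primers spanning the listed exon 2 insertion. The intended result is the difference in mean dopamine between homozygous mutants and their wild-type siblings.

**Allele check.** The comparison depends on correct genotypes, so we will test the primers on dark homozygous adults before crossing. The annotated e^1 site can yield a wild-type-sized product. If so, every larva would probably be called wild type, and about three quarters of the calls would be wrong. An added transposon primer would at best make homozygotes resemble heterozygotes. Findings vary among laboratories, which is why we will test our own stock.

**Preferred design.** Unless that check supports the assay, we will use e^11, outcrossed to our control background for about six generations. We will locate its roughly 500 bp deletion with overlapping amplicons, sequence the shortened product, and place primers outside both breakpoints. Wild type will give 950 bp, mutants about 450 bp, and heterozygotes both.

**Quality control.** Known heterozygous carcasses must show both bands, and sibling genotypes should approach 1:2:1. We will verify loss of Ebony by western blot, since e^11 mRNA can be elevated.

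**Comparison.** We will then estimate the dopamine difference, attribute it specifically to e^11, and confirm it by RNAi.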